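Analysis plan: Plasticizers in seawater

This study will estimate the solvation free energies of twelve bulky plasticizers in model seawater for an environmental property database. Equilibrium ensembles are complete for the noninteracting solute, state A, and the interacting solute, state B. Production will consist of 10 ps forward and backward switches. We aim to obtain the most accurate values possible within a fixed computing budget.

Switches will combine soft-core interactions with enveloping distribution sampling, since linear coupling alone delays the removal of water from large solutes and increases dissipation.

For every compound, we will calculate the end-state means μ and standard deviations σ of ΔU = U_B − U_A with the production energy definitions, verifying that singular overlaps do not dominate. With β = 1/kT, the potential will be

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

The offset will follow E = (1−λ)μ_A + λμ_B, and s will initially equal −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). This pairing is the central design choice. It draws ΔU toward a steadily advancing value and so brings cavity formation forward.

Work will include the offset's contribution as λ advances linearly. We will report the A-to-B Bennett estimate plus E(1).

We expect accuracy gains of a few kJ/mol at most if the soft cores are well tuned. Because support comes from hydration with a single force field, pilots will compare mean dissipation against linear coupling in seawater. Compounds with poor work overlap will receive longer switches.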